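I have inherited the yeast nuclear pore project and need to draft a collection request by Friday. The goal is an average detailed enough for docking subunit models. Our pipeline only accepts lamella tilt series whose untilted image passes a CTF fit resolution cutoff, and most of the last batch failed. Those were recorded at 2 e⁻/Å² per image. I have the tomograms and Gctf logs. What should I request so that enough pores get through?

My cutoff concerns how far the fit extends, and in lamellae that tracks local thickness. Tripling the exposure would probably lift Gctf's confidence score and leave the same series failing.

So I'll measure thickness in every tomogram, including the rejects, plot untilted fit resolution against it, and see where the trend crosses our cutoff. That becomes the milling target, and my request will be for FIB time to reach it. Since a correlation can't guarantee the gain, I'll check the thickness and fits of the first new lamellae before committing the remaining grids.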